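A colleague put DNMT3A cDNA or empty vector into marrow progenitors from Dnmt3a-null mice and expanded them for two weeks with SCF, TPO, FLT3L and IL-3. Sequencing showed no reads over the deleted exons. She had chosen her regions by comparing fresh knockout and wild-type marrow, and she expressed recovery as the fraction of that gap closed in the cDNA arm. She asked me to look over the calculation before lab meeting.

A hurried review might wrongly mark her figure down to allow for recovery caused by culture. That allowance matters when cells retain working DNMT3A, as R878H heterozygotes and Dnmt3b knockouts do, because their controls regain methylation in cytokines. Her starting cells have no DNMT3A, and the coverage gives no sign that any escaped deletion, so the empty-vector arm should stay close to fresh knockout marrow. I approved her calculation, (treated − fresh knockout)/(fresh wild type − fresh knockout), with the vector control plotted alongside as usual.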